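PCR sizing is meant to find fruit fly mutants after a mobile DNA element has been excised, by revealing deletions around its former site. Yet a line can give a normal band and lack detectable protein, possibly because of a small, distant regulatory lesion. That useful mutant is thrown away.

Microscopists often count an inhibitory synapse only if it contains the scaffold protein gephyrin. Real synapses lack detectable gephyrin more often on cell bodies than on dendrites, so cell bodies are undercounted, and the sample favours large terminals.

Both rules demand a customary sign that some true cases lack, and inspecting the survivors cannot expose the loss.

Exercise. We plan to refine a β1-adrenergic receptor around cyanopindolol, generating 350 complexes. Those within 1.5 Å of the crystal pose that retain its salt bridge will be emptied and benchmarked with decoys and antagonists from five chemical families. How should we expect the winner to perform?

Solution. The crystal pose is the customary sign here, like the shortened band or the gephyrin spot. The property wanted is a pocket that ranks actives early, and rejected models never get to show it.

Expect the winner to favour cyanopindolol's relatives. Overall it may or may not beat the crystal, and a better model may have been discarded. A pocket refined around a flipped ligand can come first, probably because it accommodates another family. Unlike a missed synapse, though, a rejected pocket may be nearly useless, and only docking can tell.

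Since pose fidelity doesn't reliably predict screening performance, remove both requirements. Retain about 25 complexes on combined docking and protein-quality scores, and encode their residue contacts as interaction fingerprints. Cluster these, beginning at a Jaccard distance of 0.6. Benchmark each cluster's highest scorer, including singletons, beside the crystal. Compare each family's enrichment at 1%, 5% and 10%, and verify the choice with held-out actives.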